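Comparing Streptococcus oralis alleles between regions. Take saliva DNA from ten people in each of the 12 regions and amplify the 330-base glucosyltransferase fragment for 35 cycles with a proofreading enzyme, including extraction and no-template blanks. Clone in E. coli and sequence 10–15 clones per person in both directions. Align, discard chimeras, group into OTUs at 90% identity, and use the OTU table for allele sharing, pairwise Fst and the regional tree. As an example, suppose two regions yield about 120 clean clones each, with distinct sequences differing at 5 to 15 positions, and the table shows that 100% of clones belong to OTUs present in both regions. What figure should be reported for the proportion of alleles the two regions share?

The table measures shared OTUs, whereas the question concerns shared alleles, so the two must correspond for its figure to be usable. On a 330-base fragment, a 90% identity threshold groups sequences differing at up to about 33 positions. The observed sequences differ at only 5 to 15 positions, making them about 95.5–98.5% identical. All fall well inside the threshold and will probably collapse into a single OTU.

Applying the same cutoff to both regions does not cancel this error, because merging removes the very differences being compared. Two regions with identical alleles and two with no alleles in common would both give 100%. Pairwise Fst from that table would be zero or undefined, and the regional tree would have no meaningful structure.

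Grouping might be defended as protection against PCR errors, which could create false private alleles. With a proofreading enzyme, however, a rough estimate is that a few percent of clones will carry an error after 35 cycles, nearly always a single substitution. That cannot explain differences at 5 to 15 positions, and it does not require so broad a cutoff. Even a 99% threshold, allowing about three differences, would keep these sequences apart, although it could merge closer true alleles elsewhere.

No allele-sharing figure can be reported from this table, and the 100% should not be presented as one. The true proportion could lie anywhere from none to all and must be recalculated from the existing sequences. Alleles should be defined as exact, chimera-free sequences, with single-base singletons checked against the traces and, where important, by a fresh PCR. The figure to report is the number of alleles found in both regions divided by the total distinct alleles in the pair. Fst and the tree should also be rebuilt from these alleles, treating people as the sampling units.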